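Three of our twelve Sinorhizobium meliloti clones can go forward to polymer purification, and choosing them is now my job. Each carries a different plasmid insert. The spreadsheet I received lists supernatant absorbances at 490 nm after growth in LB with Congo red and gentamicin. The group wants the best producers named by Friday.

I cannot shortlist from these numbers. Gentamicin can precipitate Congo red, so a pale supernatant could reflect either insoluble dye or abundant polymer. Each clone might affect precipitation differently, so subtracting a blank would not secure the ranking.

I will repeat the measurement, keeping gentamicin in the overnights, resuspending the pelleted cells in plain LB, and omitting it from all assay cultures and controls. The size of the error is unknown, though incubating and spinning sterile dye medium with and without gentamicin will show whether ours precipitates. I will choose the three from the repeat.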